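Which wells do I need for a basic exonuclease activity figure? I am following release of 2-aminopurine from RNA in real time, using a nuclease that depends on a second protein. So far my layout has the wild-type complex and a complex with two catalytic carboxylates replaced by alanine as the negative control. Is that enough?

An active-site mutant does not necessarily track the blank. For SARS-CoV-2 nsp14 D90A/E92A, for example, residual activity is disputed and the disagreement is unexplained, so test yours. Add enzyme-free RNA as your zero. Purify the subunits separately, give each its own wells, including the mutant, and run the mixtures at matching concentrations. Keep reading long after wild type finishes. Comparable signal from one subunit suggests contaminating RNase, whereas signal only after mixing favors real catalysis without ruling out wild-type carryover. Check by FRET or gel, and give your conditions and detection limit.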